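How can a good binder come away empty? On a rapid test strip using the same antibody twice, adding more labelled detector can fade the line. The detector probably covers the target's sites before the capture antibody gets its turn.

Or take RIG-I, a sensor of viral RNA. A mutant that cannot release host RNA comes out of infected cells carrying extra RNA, which barely stimulates reporter cells. Host RNA has probably displaced the viral kind. Both failures point to a rival using up something limited.

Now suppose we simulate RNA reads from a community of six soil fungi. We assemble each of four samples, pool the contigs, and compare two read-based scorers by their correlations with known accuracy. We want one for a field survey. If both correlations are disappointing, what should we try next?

Pooling gives us rivals as well. Reads are our binding sites, and a long contig can claim them, leaving an accurate shorter copy empty, like the capture antibody. Its bottom score would make a useful scorer look unreliable. This happens in single-species assemblies; in a community, it's a suspicion to check.

So plot score against accuracy, and see whether accurate contigs in the bottom band are nested and nearly readless. On a strip you would cut back the competitor, but here redundancy belongs to the assembly being judged. Keep the full comparison, and report beside it a second that omits both tools' bottom bands. Removing them can reverse the ranking, so declare a winner only when the two agree.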